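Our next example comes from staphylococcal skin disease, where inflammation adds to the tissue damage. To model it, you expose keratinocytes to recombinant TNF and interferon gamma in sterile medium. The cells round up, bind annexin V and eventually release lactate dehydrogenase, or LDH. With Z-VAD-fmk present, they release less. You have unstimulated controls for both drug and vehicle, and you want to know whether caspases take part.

If live *Staphylococcus aureus* were in the cytosol, we would hesitate. The drug also inhibits its protease staphopain A, which itself promotes apoptosis-like death. But look at what went into these wells: two cytokines and sterile medium. There is no bacterial enzyme to inhibit, so bacterial mutants would add nothing.

Take the ordinary route. Subtract each unstimulated background, divide the drug value by the vehicle value, and subtract that ratio from one. This protection is evidence that caspases participate, subject to the familiar reservations about host cathepsins and calpains.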